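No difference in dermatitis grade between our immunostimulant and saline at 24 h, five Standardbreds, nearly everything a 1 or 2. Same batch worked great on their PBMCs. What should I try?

My first suspicion is that the grade is too coarse to show a difference. With nearly everything scoring 1 or 2 in five horses, even a real effect could disappear, so go back to the blocks before using more animals. I'd work in this order.

1. Count cells instead of grading. On coded slides, count neutrophils and mononuclear cells per square millimetre in five to ten systematically chosen fields, keeping superficial and deep dermis separate. Add MAC387 for recently recruited myeloid cells (excluding epidermis and hair sheaths, which also stain) and CD3 for T cells. Plot each horse's treated minus saline difference, since a consistent direction tells you more than a P value here.

2. Check the background. Needles and saline both inflame skin, and shaving and scrubbing can leave microscopic ulcers and perivascular dermatitis days later, even where it looks normal. Similar ulcers at saline and treated sites suggest the prep. If the saline sites are busier than untreated skin, clip gently several days ahead instead of shaving, avoid hard scrubbing, use a fine needle and space sites at least 5 cm apart. Include a prepared but uninjected site to check that this helps.

3. Confirm that you sampled the right spot. Cut deeper levels to look for a focal infiltrate. If you are injecting, use about 0.1 mL intradermally, confirm a bleb, mark it and punch its centre down to the subcutis.

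4. Revisit dose and timing. The PBMC result shows that the batch is active, but cultured cells are continuously exposed, whereas a soluble compound can leave skin quickly. In two or three horses, try the current dose and three and ten times that, within safety and approval limits. Biopsy separate sites at 6, 24 and 72 hours with matched vehicle controls, and measure skin thickness with calipers as you go.

In that pilot, include a known inflammatory stimulus, such as low-dose intradermal LPS, and put half of each punch into RNAlater for qPCR of whatever rose in the PBMCs. Induced transcripts without extra cells would mean the compound is active but recruiting little. If only the positive control responds, work on delivery, perhaps with a depot formulation. If that is flat too, suspect the sampling or readout.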